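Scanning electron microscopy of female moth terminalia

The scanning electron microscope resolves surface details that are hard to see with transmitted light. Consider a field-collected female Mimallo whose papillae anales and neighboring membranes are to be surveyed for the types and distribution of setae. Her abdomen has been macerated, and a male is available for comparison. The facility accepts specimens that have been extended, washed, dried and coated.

A survey made straight from the coated specimen could show nearly bare pouches that were originally packed. Pouches beside the papillae anales can hold loose setae, apparently from a mate. Extension may eject most of these, and washing can remove more.

The record must therefore begin under the light microscope. First photograph the male's easily shed setae. With separate tools and a clean dish, submerge the female and take dorsal and ventral focus stacks **while her terminalia remain retracted and unwashed**. Note how full each pouch is. Extend her slowly, reserve the discharge from each side in its own labeled vial, and photograph the same views again. Washing, drying and coating come last.

Mount some reserved setae separately, and compare their dimensions and shape with those of both sexes. Examine the pouch lining for sockets, which would point to a female origin. Resemblance to the male's setae suggests transfer but does not reveal its purpose.

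How often such loss occurs is unknown, as the evidence is sparse. Compare the two sets of light photographs, and publish both if they differ.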